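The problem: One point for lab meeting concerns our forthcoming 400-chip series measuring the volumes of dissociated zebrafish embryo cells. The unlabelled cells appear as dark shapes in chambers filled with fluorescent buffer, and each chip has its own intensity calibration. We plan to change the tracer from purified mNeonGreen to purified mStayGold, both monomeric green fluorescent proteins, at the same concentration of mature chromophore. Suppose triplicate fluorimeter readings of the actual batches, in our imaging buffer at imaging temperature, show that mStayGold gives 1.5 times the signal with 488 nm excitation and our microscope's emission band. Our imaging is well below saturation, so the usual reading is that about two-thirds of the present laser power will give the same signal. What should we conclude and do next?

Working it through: Let's see whether anything separates that fluorimeter ratio from what the camera will record. Below saturation, signal scales with excitation power, so 1.5 times the signal at two-thirds of the power gets us back to where we started. My first doubt would be that quoted brightness refers to each protein's own spectral peak, but we are using 488 nm and our actual emission band. Maturation, pH and temperature go the same way, because these are the real batches, matched for mature chromophore and read under imaging conditions.

Could the cuvette mislead us through its longer light path? It could at high absorbance, but both proteins absorb strongly in the same region, and 1.5 is about what I would expect from their known properties. Nothing here suggests a serious distortion, and a small error would only change the photon count slightly.

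Then there is the question of whether a different tracer changes the volumes. We infer volume from the fluorescence a cell displaces, so the tracer has to stay outside and fill the surrounding space evenly. These are both monomeric barrels of nearly the same size, which gives us little reason to expect different membrane exclusion or access around the cell. At the same concentration, their osmotic contribution is also the same. Different sticking to the chamber is imaginable, but we have no sign of it, and a uniform wall signal would mostly act as an offset.

What about drift across 400 chips? Each has its own calibration, so a change in overall brightness drops out of the volume calculation. Bleaching during acquisition would not drop out so neatly, but mStayGold is known for being more photostable, and we would be illuminating it less. Lower power should also reduce cellular autofluorescence and light stress, while equal detected signal keeps shot noise about the same.

So I am confident that the usual reading holds. I would tell lab meeting that we are switching to mStayGold at about two-thirds of the present laser power and running the series with the existing per-chip calibration.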